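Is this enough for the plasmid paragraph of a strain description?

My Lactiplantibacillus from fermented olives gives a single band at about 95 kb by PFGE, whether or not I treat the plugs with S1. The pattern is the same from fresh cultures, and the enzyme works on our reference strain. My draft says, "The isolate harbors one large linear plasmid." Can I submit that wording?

Neither "one" nor "linear" follows yet. A circle near 95 kb could be stuck in the untreated well and run on top of the visible plasmid after S1. That would give your pattern every time, with perfectly good enzyme. Extra brightness after S1 would be a hint, but loading and copy number also affect intensity.

Sequence the genome, follow up unplaced contigs, especially those with replication genes, and confirm candidate circles by sequencing outward PCR products. Then make a specific probe for each replicon and check that they do not cross-hybridize. Blot both lanes, and do not trim off the wells. A hidden circle lights up the untreated well and the treated band, whereas the plasmid you already see lights up both bands.

Some circles also band without S1, and labs' results differ on this, so check yours with a single cutter well away from the supposed ends. Expect one 95 kb fragment if circular, or two smaller ones if linear. One probe may reveal only one of those two.

Until then, write "at least one plasmid of approximately 95 kb, possibly linear; a co-migrating plasmid cannot be excluded."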